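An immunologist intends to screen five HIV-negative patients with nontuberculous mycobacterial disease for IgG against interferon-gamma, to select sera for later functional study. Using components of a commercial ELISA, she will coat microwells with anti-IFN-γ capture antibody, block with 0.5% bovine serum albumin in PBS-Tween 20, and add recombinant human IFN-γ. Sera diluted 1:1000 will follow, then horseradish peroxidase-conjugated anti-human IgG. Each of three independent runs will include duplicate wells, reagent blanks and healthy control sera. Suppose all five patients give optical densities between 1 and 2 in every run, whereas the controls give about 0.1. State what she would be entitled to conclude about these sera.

What else, I wonder, separates these patients' sera from the healthy ones? Chronic infection can raise total IgG and rheumatoid factor, and some people have antibodies against animal immunoglobulin or bovine albumin. Reagent blanks contain no serum, and healthy controls cancel this background only if it is similar in both groups, so I can't simply assume it disappears.

But how much would be needed? The patients read ten to twenty times higher than the controls at a 1:1000 dilution. Even doubling total IgG would take a background of 0.1 to only roughly 0.2. Antibodies against the capture reagent or blocker could give an occasional strong result, but they are usually weak at this dilution, and all five patients would need high titres that the controls lack. Rheumatoid factor is also mostly IgM, whereas the conjugate detects IgG. By contrast, high-titre anti-IFN-γ IgG is an established cause of nontuberculous mycobacterial disease in HIV-negative people, making it much the likelier explanation. Wells without IFN-γ would be an easy confirmation during follow-up, but I wouldn't hold up selection for them.

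Could the capture antibody hide the site that the autoantibodies recognise? That would lower the signal and cause false negatives. With all five strongly positive, enough sites are evidently accessible, although unequal masking would make me cautious about ranking patients by optical density.

I think she is entitled to call all five sera reproducibly screen-positive for IFN-γ-binding IgG and to take them all forward. She has not yet shown that the antibodies neutralise the cytokine or caused the disease, and one dilution does not give a titre. Testing whether the sera block IFN-γ-induced STAT1 phosphorylation would be a suitable next step.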